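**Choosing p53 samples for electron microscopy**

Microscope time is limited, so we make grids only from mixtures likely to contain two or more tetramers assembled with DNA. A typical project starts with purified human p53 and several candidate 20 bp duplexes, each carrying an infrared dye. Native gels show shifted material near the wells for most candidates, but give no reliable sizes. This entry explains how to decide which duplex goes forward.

Fix each mixture lightly with glutaraldehyde, run it on a cold SDS gel, and scan for the DNA dye. Although glutaraldehyde reacts poorly with duplex DNA, a short duplex can travel with fixed p53. Band position then gives the assembly's size, and dye shows that it carries DNA. Choosing by protein stain alone could waste the session, because p53 also forms ladders without DNA.

1. Put different infrared dyes on the candidate and a nonspecific duplex, so that you can follow competition within a lane.
2. Test fresh glutaraldehyde from 0.01% to 0.5%. Keep a low concentration that captures the tetramer, usually 0.025%, because excess distorts migration.
3. Mix up to 2.5 µg protein and up to 250 ng DNA in 50 µl. Include protein alone and a binding-defective mutant with probe, which should both give oligomers without dye.
4. Allow 15 minutes at 25°C for binding, then fix for 20 minutes.
5. Add SDS sample buffer. Leave out heating unless you have checked that the DNA stays through it.
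6. Separate the large species on a 4–12% MOPS SDS gel at 150 V and 4°C. Stop when the 50 kDa marker is three-quarters down, after about 3.5 hours. Free probe may run off.
7. Scan both dyes, then stain the protein and overlay the images to assign bands. The tetramer runs near 260 kDa, with multiples every 200–250 kDa.
8. Divide double-tetramer dye by single-tetramer dye. Favour candidates near 0.6 that withstand competition. Nonspecific DNA also labels the single tetramer, but gives ratios of about a quarter or less.
9. Check the chosen mixture on a native gel before making grids, since co-migration establishes neither geometry nor absolute stoichiometry.

Do not convert these signals into affinities, because the fraction of DNA retained is unknown. For proteins other than human or mouse p53, first compare fixed, unfixed and probe-only lanes.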